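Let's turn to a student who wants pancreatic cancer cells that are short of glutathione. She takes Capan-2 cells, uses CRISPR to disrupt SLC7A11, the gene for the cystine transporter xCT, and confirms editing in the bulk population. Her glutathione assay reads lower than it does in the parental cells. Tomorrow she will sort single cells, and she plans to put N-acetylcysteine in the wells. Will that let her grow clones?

It should. You would worry if she had deleted GCLC, because those cells cannot build glutathione even when given cysteine. They die mostly by apoptosis, and you would clone them in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. But she removed a transporter. Her synthesis enzymes still work, and N-acetylcysteine supplies the missing cysteine, preventing the ferroptosis that follows xCT loss. So she goes ahead with 1 mM N-acetylcysteine. Labs don't all see the same behavior, so she should check that withdrawing it raises lipid peroxides and that keeping it preserves viability.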